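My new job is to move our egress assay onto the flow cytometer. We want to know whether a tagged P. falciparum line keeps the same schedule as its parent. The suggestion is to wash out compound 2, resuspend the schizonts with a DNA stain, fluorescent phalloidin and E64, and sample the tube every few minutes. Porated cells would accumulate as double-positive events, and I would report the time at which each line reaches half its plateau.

The accumulating signal is convenient, but it depends on E64, and the drug acts the same way in a tube as under a coverslip. It can roughly double the wait for vacuole rupture and poration, so my curves could be late and stretched. If the tag affects something working through E64's target, the two curves could also agree when the untreated lines would not.

I therefore need my timing from tubes without E64. Porated cells will last only seconds there, so I'll follow the loss of intact schizonts and treat rupture time as an upper bound on poration time.

1. I'll give both lines an identical hold of 4–6 hours in 1 µM compound 2.
2. I'll wash into E64-free medium at 37°C, start the clock, and immediately take a baseline count of DNA-bright schizonts against counting beads.
3. I'll keep the tubes warm and sample on a fixed schedule, every two minutes to about 30 for the pilot. These curves will determine the final sampling window.
4. I'll calculate the ruptured fraction as 1 − N(t)/N(0), where N is schizonts per bead. Anything lost before the first timed sample stays in as rupture at or before that time.
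5. I'll report the time to half the final ruptured fraction, along with the fraction that never ruptures.
6. I'll run E64 and phalloidin in separate tubes, to see whether both lines porate and whether any difference depends on cysteine proteases.
7. I'll check by DIC that the falling counts reflect egress, and confirm anything abnormal in schizonts that were never arrested.

I shouldn't just divide an E64 time by two. Experience elsewhere is mixed, and the case for hidden phenotypes is weak so far. Over independent runs, I'll check whether poration in E64 lags behind rupture without it, and whether the tagged-minus-parent difference changes between the arms.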